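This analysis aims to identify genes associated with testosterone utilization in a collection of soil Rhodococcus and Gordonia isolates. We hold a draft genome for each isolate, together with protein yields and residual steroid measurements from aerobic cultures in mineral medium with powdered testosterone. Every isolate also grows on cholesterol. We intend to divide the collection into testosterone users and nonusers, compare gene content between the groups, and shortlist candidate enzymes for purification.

Nonuser labels will be verified first, since delivery failures would put capable strains in the wrong group. Carrier needs vary with each strain–steroid pair, and neither growth on cholesterol nor testosterone's greater solubility establishes adequate delivery.

Each apparent nonuser will be cultured separately with no carrier, 0.5–1.5% methyl-β-cyclodextrin and 0.05–0.5% tyloxapol, at levels it tolerates. One carrier cannot stand in for the other. All conditions will have matched steroid-free and uninoculated controls. Repeatable protein gain with testosterone loss under any condition will reclassify the isolate as a user. Only then will we compare genomes.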